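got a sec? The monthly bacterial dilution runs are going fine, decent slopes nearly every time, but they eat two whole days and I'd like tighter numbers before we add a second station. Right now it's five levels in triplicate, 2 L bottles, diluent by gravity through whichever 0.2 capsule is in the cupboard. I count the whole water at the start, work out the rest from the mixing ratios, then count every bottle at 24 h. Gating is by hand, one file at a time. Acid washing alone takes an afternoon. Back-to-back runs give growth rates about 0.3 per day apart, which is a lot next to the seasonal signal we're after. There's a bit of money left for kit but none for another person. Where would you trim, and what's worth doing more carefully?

I'd cut to two levels, whole water and about 20%, in triplicate 1 L bottles. That leaves six to wash instead of fifteen. Keep five levels for an occasional linearity check.

Spend the saved effort counting every bottle at time zero, plus the diluent. Calculated starting counts are my first suspect, because roughly a tenth of coastal bacteria can pass a 0.2 µm filter, varying with membrane and water batch. A 20% bottle then starts near 28%, inflating its rate by about 0.3 per day. Calculate growth from measured counts, keeping the mixing ratio as relative grazer abundance. Buy one capsule type, dedicate it to this job, and flush it with several litres of sample first.

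Fix the start and end samples, run them together, and batch-gate with one bead-aligned template that includes dim cells.

Before adding the station, run two independent sets from the same water. If they agree, much of your remaining spread is probably real day-to-day variation.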